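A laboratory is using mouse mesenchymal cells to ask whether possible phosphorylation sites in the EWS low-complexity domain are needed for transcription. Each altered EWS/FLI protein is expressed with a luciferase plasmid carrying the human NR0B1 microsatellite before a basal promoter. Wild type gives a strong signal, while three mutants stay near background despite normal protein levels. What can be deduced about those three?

First, test every mutant on the native NR0B1 promoter too. Light output depends on both the protein and the DNA context. Wild type activates either context, so it cannot reveal whether a mutant needs the surrounding promoter. A mutant can therefore look dead on the repeat, match wild type on the promoter, and activate only some endogenous targets. It follows that one low reading cannot establish inactivity. For each reporter separately, compute (F_mutant − 1)/(F_wild-type − 1), where F is normalized induction over empty vector. Evidence covers one mutant at one promoter, so check endogenous targets in your cells.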